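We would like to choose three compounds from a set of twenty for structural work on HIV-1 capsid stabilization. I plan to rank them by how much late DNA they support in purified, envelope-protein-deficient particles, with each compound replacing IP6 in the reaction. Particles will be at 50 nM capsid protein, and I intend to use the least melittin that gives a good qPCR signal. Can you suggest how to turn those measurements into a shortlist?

The usual approach is to fix melittin by signal and rank the yields, but that can make inactive compounds look like IP6 substitutes. Below about 2.5 µg/mL, late DNA can form with no IP6 added at all. Before screening, compare zero and 40 µM IP6 at 1, 2.5 and 10 µg/mL melittin. If the difference is small at low doses, try 10 µg/mL first, where such particles synthesize efficiently and omitting IP6 impairs them. Screen at a dose with a wide gap, keep both controls on each plate, and shortlist the three compounds that best close it.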